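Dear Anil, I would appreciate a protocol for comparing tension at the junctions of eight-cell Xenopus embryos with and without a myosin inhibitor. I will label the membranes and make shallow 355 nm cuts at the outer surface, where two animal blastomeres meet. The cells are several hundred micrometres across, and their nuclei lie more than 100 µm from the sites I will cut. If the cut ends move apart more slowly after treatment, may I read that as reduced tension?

Most people would start by tracking the cut ends in the membrane channel and comparing their initial speeds, and that is the right approach here.

Outward movement is harder to interpret when a nucleus lies directly beneath the target. In the fly amnioserosa, junctions usually move toward a cut, and the occasional outward response goes with cutting the underlying nucleus, a connection drawn from correlation rather than a deliberate test. Your nuclei are more than 100 µm from a shallow surface cut. The shot will not strike one, and the junction is not draped over one, so neither proposed explanation for that behaviour applies. Your membrane label is all you need.

1. Divide sibling embryos between inhibitor and vehicle, and mount them with the animal pole facing the objective.
2. Choose equivalent junctions at the same point in the cleavage cycle in both groups.
3. Record a few seconds of baseline, make one short cut per embryo, and continue imaging fast enough to capture several frames of the early movement. Keep the laser settings and cut length the same throughout.
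4. Track a recognisable point on each side of the cut, and calculate the distance between them in each frame.
5. Subtract the distance just before cutting, and fit a straight line to the earliest, approximately linear part of the curve. Its slope is the initial recoil speed.
6. Compare those speeds between treatments, with each embryo contributing one value.

Ends that move apart show that the junction was under tension. Initial speed scales with the released tension divided by the local drag, so this is the standard relative measurement, made on the usual assumption of similar drag in both groups.

Go ahead with the single-channel experiment, and report slower initial recoil in the treated embryos as evidence that the inhibitor lowers junctional tension.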